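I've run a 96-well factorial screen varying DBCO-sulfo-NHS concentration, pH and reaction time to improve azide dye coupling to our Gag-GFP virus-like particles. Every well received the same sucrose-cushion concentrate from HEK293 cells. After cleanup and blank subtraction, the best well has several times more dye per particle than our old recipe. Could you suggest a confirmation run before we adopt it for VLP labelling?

Your screen rewards dye on any particle, including co-purified extracellular vesicles. These can be much more reactive than VLPs from the same culture, so even the winning recipe may leave most VLPs undetectably labelled.

Rerun it beside mock-transfection vesicles with equivalent culture history and vesicle concentration. Measure dyes per particle for your mixture (M) and the mock (E), and obtain the GFP-negative fraction (f) by particle tracking. Estimate VLP loading as (M − fE)/(1 − f). Adopt the recipe only if this clearly exceeds its uncertainty and two-colour imaging shows dye on enough Gag particles for your purpose.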